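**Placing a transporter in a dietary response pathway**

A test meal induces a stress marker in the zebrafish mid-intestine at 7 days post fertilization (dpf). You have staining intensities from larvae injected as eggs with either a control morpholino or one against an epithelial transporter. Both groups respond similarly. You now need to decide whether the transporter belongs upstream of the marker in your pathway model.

**Likely error.** Removing the transporter from the model would treat an untested gene as dispensable. Injected oligo has largely worn off after a week, so both groups may have had normal protein levels.

**Remedy.** Repeat the experiment with morpholino in the water. Pinocytic mid-intestinal enterocytes admit enough unmodified oligo for partial knockdown, despite endosomal trapping. Conjugates and gavage are unnecessary.

1. Prepare targeting and matched control baths at 20 µM, using 100 nmol for each 5 ml of fish water.
2. Add uninjected siblings at 6 dpf. Wait 24 hours, then feed without withdrawing the oligo. Extend exposure to about 48 hours if the transporter turns over slowly.
3. Score the marker within the uptake segment. Identify this with fluorescein-tagged oligo, which should match horseradish peroxidase histochemistry after two hours at 10 mg/ml. By flow cytometry, expect labelled cytokeratin-positive epithelium and unlabelled macrophages and neutrophils.
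4. Establish depletion there, because whole-larva extracts obscure it. Assay protein for a translation blocker. For a splice blocker, pool 50–100 intestines, sort fluorescein-positive cells, and run quantitative RT-PCR against tagged-control cells.
5. If delivery seems doubtful, check for partial dimming of intestinal GFP after 48 hours in anti-GFP morpholino. Omit the fluorescein tag, which would hide the change. Subtract area times mean background from integrated density.
6. Test an independent oligo and several concentrations, including 20 µM. Mix fluorescent microspheres into food to exclude altered eating or transit.

**Decision.** Reproducibly weaker induction supports placing the transporter upstream in these cells. Unchanged induction leaves the link unresolved, since residual protein may suffice. Use genetics for complete loss or for the anterior gut. Experience with this technique is narrow, so verify knockdown afresh before changing the age or washing out the oligo.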